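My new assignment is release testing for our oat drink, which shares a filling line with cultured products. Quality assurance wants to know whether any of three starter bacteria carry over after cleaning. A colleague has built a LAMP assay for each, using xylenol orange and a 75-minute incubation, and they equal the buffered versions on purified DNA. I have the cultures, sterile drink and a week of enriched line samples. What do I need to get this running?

Most people would put a bright yellow control beside the samples and start scoring. That would only tell me that plenty of clean template works. The dye needs the reaction to acidify from around pH 8.5 to below 6.7. With oat extract present, one assay could amplify modestly and never turn, even while its two neighbours behave perfectly.

First, and above all, I need evidence for each starter in the drink itself. I'll inoculate replicate sterile portions with 1, 10, 100, 1,000 and 10,000 CFU and take them through our full enrichment and extraction.

Second, I'll score the colours, run those reactions on a gel far from the clean bench, and put the same extracts through buffered LAMP. Ladders in tubes that failed to turn implicate the readout. Signal in the buffered assay alone suggests the colour mix amplifies less well. Any starter needing more cells to register by colour goes on a watch list. I'll look hardest at the slowest primers, though only these spikes can tell me whether there is a gap or how wide it is.

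Third, I'll try to rescue listed assays with another 15 minutes of incubation and a dye series from 0.03 to 0.12 mM. That needs barely positive material, where surplus dye matters. Any adjustment must be revalidated, including the blanks.

Fourth, I'll compare line samples against qPCR. Each assay's sensitivity is its true positives over all qPCR positives, and I'll attach a confidence interval. Carryover may be rare, so finding no significant difference could mean very little.

Finally, the release rule will require buffered LAMP or qPCR on negatives from listed or unvalidated assays. An empty gel lane is weaker evidence. Without a retest, the record must say "not detected by colour, unconfirmed". Assays that equal the reference in oat drink are exempt.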